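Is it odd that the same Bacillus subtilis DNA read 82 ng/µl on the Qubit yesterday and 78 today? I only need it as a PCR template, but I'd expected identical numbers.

No, that's normal. The readings differ by only 5%, which is ordinary Qubit variation from pipetting 1 or 2 µl, fresh calibration and small temperature differences. There's no reason to suspect degradation or to measure it again.

Call it 80 ng/µl and go ahead. About 1 to 10 ng of Bacillus genomic DNA is plenty for a 25 to 50 µl PCR, so dilute a little 1:20 in water or 10 mM Tris and use 1 µl, which gives you about 4 ng. Keeping that as your working tube also spares the stock repeated thawing.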